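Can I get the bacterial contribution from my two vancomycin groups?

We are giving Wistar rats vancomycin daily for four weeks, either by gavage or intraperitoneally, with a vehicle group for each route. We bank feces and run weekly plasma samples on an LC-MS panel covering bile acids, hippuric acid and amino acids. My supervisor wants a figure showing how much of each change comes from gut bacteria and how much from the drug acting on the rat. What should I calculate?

Best answer: The usual calculation is oral response minus injected response, but that assumes injection spares the gut. Although vancomycin is cleared mainly by the kidneys, repeated intraperitoneal dosing can lower secondary bile acids and hippuric acid much as gavage does, typically less strongly. Subtraction could cancel the signal you want.

Test your injected group first. Calculate log10(value / median of concurrent untreated controls), using matched vehicles if you have no untreated rats. Fit treatment and day as fixed effects and rat as random, contrast each arm with its vehicle, and cluster the t-values of responsive metabolites by Ward's method. If injection resembles gavage and several secondary bile acids fall repeatedly, plot the routes side by side without subtracting.

Expect hippuric acid to drop in both, and check kidney injury markers before crediting bacteria. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, but flat values do not clear the injected group.

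Biliary delivery to the gut is only a hypothesis, so measure drug and community composition in your banked feces from both routes.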